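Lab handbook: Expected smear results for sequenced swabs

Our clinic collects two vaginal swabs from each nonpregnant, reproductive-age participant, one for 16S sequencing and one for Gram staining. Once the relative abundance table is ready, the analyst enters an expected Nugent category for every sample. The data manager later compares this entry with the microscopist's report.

1. Match taxon names to VALENCIA's reference centroids. Fixed references keep assignments independent of the batch.

2. Assign the subtype with the highest θ = Σpq / (Σp² + Σq² − Σpq), where p and q are sample and centroid proportions. Inspect weak matches and near ties, because those labels are uncertain.

3. Enter low for Lactobacillus-dominated types and high for those rich in Gardnerella or BVAB1, since morphotype arithmetic generally works there.

4. **Enter 0–3 for IV-C2 (Enterococcus) and IV-C4 (Staphylococcus).** Arithmetic suggests 4–6, because absent lactobacilli earn four points and cocci none, but actual smears most often score low. Some will score higher.

5. Keep the other IV-C subtypes separate, because results across IV-C are mixed.

6. Tabulate subtypes against blinded scores, counting both women and samples. Evidence for rare subtypes is thin, and repeat visits can exaggerate it.

7. Reread discordant slides, recording rods and cocci separately, before reporting an error. Read proportions and cell counts can legitimately disagree, and a low score establishes neither Lactobacillus dominance nor health.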